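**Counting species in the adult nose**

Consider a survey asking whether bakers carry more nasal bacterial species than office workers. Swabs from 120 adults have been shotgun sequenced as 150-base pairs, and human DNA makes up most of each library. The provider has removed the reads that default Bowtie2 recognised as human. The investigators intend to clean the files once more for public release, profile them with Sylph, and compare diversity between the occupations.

The stringency of host removal is a major determinant of richness. Very-sensitive-local Bowtie2, applied to mates independently, can leave only about a third of the species previously detected, even in files already cleaned. Routine checks miss this. Simulated viral reads survive well, and overall composition changes little because the missing species are mostly rare.

Short local matches may remove real bacterial reads, or stricter cleaning may eliminate human reads that supported false calls. The balance is unresolved, so measure the effect on the actual samples.

1. Preserve the input reads under controlled access.
2. Create two versions against T2T-CHM13, one with default end-to-end alignment and one with `--very-sensitive-local` and unpaired mates. Keep a pair only if both mates pass.
3. Profile both with the same settings. For each sample, calculate **fractional loss = 1 − (sensitive count / default count)**. Also compare Shannon diversity, which tends to fall, and evenness, which tends to rise.
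4. Find consistently depleted species using a model with filter as a fixed effect and sample as a random effect.
5. Examine the estimated average nucleotide identity of surviving species. A fall hints at lost bacterial reads, and a rise hints at reduced human interference. Apply this heuristic to several species, as low-GC genomes may suffer more.
6. For important missing species, align discarded reads to the bacterial and human genomes. Full-length matches throughout the bacterial genome suggest real loss, while better human matches suggest a false call.
7. Report richness both ways and check that the occupational comparison holds under each. Reprocess any outside data to match.
8. Release the sensitive version, because default GRCh38 cleaning can leave enough human reads to reveal sex. Rerunning the same filter and finding nothing does not prove anonymity.

The expected magnitude rests on one body site and one profiler. Stool, long reads or other software may behave differently and need their own comparison.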